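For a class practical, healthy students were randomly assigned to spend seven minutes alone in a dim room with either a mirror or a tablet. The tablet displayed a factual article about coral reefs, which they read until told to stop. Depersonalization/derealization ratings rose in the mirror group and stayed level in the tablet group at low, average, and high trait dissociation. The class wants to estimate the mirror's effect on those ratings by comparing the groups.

The tablet group was reading, which kept them mentally active.

**When does a nature-themed control hide an effect?** It can do so when people passively watch footage alone in dim light, which increases detachment in average and high dissociators.

**Does that apply here?** No. These students read text, and their ratings held steady across trait levels. Reading may increase absorption, but that is not the outcome being compared.

**How should the class proceed?** They should compare the groups as planned, subtracting the readers' mean change from the mirror group's and reporting a confidence interval.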